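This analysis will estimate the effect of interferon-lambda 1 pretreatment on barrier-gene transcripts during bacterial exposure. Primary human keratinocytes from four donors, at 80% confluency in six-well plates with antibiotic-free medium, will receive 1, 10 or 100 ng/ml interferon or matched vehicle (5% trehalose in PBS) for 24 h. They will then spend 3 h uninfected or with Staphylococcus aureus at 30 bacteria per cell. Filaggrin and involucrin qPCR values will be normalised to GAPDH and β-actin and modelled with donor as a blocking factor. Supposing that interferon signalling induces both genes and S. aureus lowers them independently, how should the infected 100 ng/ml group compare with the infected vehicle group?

The transcripts originate in a monolayer whose density influences differentiation, so an effect of interferon on proliferation could alter both genes indirectly. However, the cultures start equally at 80% confluency, have only 24 hours to diverge, and interferon-lambda is weakly antiproliferative. Any density gap should be small, and slightly sparser treated wells would tend to understate induction. The trehalose is matched and so cancels.

During infection, transcripts could leave with detached cells or be degraded in damaged ones. Three hours at 30 bacteria per cell may cause some injury, but both groups receive the same challenge, and normalisation corrects for general loss. Reversing the comparison would require strongly selective loss in one group, which nothing here suggests. Bacterial RNA carried into the extract will not amplify with human primers, and interferon is unlikely to shift both reference genes appreciably.

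The infected 100 ng/ml group should therefore show higher filaggrin and involucrin than the infected vehicle group. With independent effects on the log scale, the fold difference should match that in uninfected wells. For illustration, twofold induction combined with halving by bacteria gives 1.0 versus 0.5, relative to uninfected vehicle. This would reflect a raised baseline with no interferon-by-infection interaction, so it would not show that interferon blocks the bacterial effect.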